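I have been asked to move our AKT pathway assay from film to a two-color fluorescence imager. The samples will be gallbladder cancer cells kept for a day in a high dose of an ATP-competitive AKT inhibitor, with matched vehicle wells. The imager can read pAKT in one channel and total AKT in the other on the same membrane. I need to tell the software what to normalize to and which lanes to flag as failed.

The standard setup would divide the pAKT channel by the total AKT channel and flag lanes where total AKT drops. That could flag my best samples, since a day of high-dose capivasertib, a drug of this class, dims total AKT in gallbladder cancer cells while suppressing pS6. The ratio would mislead me too: half the denominator gives twice the value with no extra pAKT. A better detector changes none of this.

I will set it up in this order.

First, I will run about three independent pilots against vehicle, using our real dose and exposure, with parallel wells for viability.

Second, I will probe total AKT, pAKT, pS6, pPRAS40 and actin. S6 receives other inputs, so I need PRAS40 as a direct AKT substrate.

Third, I will make actin the reference. For each target, the software should report (target/actin in the treated lane) divided by (target/actin in the vehicle lane).

Fourth, I will take numerical limits and the expected direction of pAKT from those pilots. I expect a rise, which is usual for this class. These drugs block AKT even when it is phosphorylated, so a brighter pAKT channel is compatible with inhibition.

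Fifth, I will draft the rule. A lane passes when actin is even and pS6 is below matched vehicle, with pPRAS40 confirming the drop. Total AKT is free to fall or stay level. If this rule separates treated from vehicle lanes consistently in the pilots, I will keep it.

Finally, I will reprobe any dim AKT band with a second antibody that binds away from the phosphorylation sites. If the cells really lose AKT protein, that antibody should show a drop too. If our usual antibody merely binds phosphorylated AKT poorly, it should not.

I am setting actin as the reference and leaving the total AKT flag switched off.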